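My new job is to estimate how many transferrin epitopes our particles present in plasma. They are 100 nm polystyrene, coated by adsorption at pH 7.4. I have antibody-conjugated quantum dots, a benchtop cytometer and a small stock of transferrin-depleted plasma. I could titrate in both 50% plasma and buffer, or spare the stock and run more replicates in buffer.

The second option counts sites in one environment and quotes the answer for a much more crowded one. A probe reports only what it can reach, and that depends on what surrounds its target. In pull-downs, one antibody finds the protein α2δ1 with one partner and misses it with others, possibly because sugars cover its site in those pools.

My cover would probably be plasma proteins gathered loosely around each particle. Depletion removes the competing transferrin but leaves all of those. A buffer count would therefore overstate access in plasma, and for particles like mine the known error is ten- to twentyfold.

So I'll run both, expecting plasma to give about 5–20% of the buffer fluorescence, and first checking that a twentieth would clear background. Single particles will vanish in noise, so I'll start near 10¹²/mL to illuminate many per event, keeping concentration and settings fixed. I'll label for an hour at 37 °C, read unwashed and compare plateaus, calibrating counts by fluorimetry against the same batch of dots.

I'll also expose one aliquot to plasma, wash it and label in buffer, to test for protein loss. Another I'll label, wash and read in plasma, to test for optical interference. If both match buffer, and residual free transferrin is negligible, I can attribute the drop to hindered access.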